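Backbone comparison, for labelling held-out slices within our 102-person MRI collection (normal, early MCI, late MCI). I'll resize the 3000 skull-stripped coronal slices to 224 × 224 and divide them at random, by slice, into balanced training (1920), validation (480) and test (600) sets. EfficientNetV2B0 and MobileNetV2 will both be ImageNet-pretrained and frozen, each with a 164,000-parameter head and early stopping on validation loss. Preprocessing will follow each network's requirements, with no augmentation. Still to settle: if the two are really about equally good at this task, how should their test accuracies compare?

Splitting by slice puts neighbouring images from the same person into training and test sets, so both networks can benefit from recognising individual anatomy. With about 30 slices per person, that could raise accuracy considerably, and it would invalidate a claim about diagnosing new patients. Your stated task, though, is labelling held-out slices within this collection, and the split matches that use. Both backbones get the same opportunity, so it does not undermine this comparison.

A lucky or unlucky test set is the other consideration. With 600 slices and accuracy somewhere between 70% and 90%, each score has a standard error of roughly 1 to 2 percentage points. Because both models see the same slices, an unusually easy or hard draw tends to move them together. The gap depends only on slices that one gets right and the other gets wrong. If those make up 10% to 25% of the test set, the standard error of the difference is roughly 1.3 to 2 points, with a little extra variation from head initialisation and early stopping. That can reverse a close ranking, but it is very unlikely to create a ten-point gap. Nothing else in the setup obviously handicaps either model, since the heads are matched and each network receives its proper input scaling.

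If they really are about equally good, expect similar test accuracies, typically within 1 to 2 percentage points and seldom more than about 4 apart, with either one coming out ahead. Treat a gap of that size as compatible with a tie, using McNemar's test on the paired predictions if you want a formal comparison. A much larger gap would be evidence that one frozen backbone suits these slices better. Report the scores as slice-level accuracy within these 102 people.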